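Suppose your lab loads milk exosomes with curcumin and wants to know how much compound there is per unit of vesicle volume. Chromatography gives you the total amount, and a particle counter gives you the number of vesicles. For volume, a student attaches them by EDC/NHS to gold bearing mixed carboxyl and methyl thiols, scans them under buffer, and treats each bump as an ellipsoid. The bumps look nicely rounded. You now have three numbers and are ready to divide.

Before you divide, ask whether those bumps represent what was in the tube. The ellipsoid calculation assumes that vesicles land intact and that all sizes stick. On this kind of gold surface, apparent diameters can fall by about half, possibly because one or both assumptions fail. Halve a diameter and you have an eighth of the volume, so your loading comes out eight times too high. Roundness is no reassurance, because fragments can be round too.

What should you do? Put the same batch on mica treated with poly-L-lysine and then glutaraldehyde. You might expect all that positive charge to spread the membranes, yet this surface tends to give taller vesicles, and more of them. Measure height H and tip-corrected diameter D for about a hundred, and compare (D²H)^(1/3) with electron microscopy, looking especially for the large vesicles. Do make that comparison, because these surfaces have seldom been tested side by side. Once the sizes agree, average the individual volumes, πD²H/6, and divide the curcumin per vesicle by that average.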